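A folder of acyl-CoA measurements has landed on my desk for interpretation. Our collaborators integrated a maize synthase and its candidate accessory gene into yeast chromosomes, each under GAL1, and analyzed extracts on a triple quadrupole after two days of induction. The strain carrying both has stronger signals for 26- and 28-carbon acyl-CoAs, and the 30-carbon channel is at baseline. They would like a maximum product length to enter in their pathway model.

I can give them 28 only as the longest length observed. Measuring acyl-CoAs changes the readout, but the molecules still come from galactose-induced cells, where a maize pair may raise abundance without revealing its last elongation cycle. A fixed cutoff could write a culture condition into the model as an enzyme property.

What I need most is new cultures. I will request both genes under constitutive GPD on high-copy plasmids, in a diploid with normal elongase genes, grown for 72 hours in selective glucose at 30°C. I cannot say whether promoter, sugar or timing matters most, so I want the whole package.

Empty vectors and each gene singly must run alongside. We will check the longer channels with standards, assess abundance apart from length, and look for a longer species unique to the pair. The evidence for this regime concerns fatty acids, so I will also have part of each pellet analyzed as methyl esters. The model's limit stays provisional pending a second diploid and comparison with plant mutants.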